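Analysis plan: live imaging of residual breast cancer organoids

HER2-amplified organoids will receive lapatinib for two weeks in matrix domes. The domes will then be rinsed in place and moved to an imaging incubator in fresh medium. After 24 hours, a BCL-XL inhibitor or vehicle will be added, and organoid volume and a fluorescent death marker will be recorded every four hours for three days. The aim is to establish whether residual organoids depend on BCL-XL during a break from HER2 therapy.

A quick reading would assign any deaths to BCL-XL inhibition alone, although HER2 might have stayed suppressed throughout the recording. Fresh medium does not establish a treatment break, and the images cannot show kinase activity. Recovery time in these domes is unknown, so we will measure it.

Sister domes, rinsed identically, will be lysed on days 0, 1, 3, 4, 7 and 15, covering the first and last frames. We will blot phosphorylated and total HER2 and rescale their ratio so that continuously treated organoids score zero and untreated organoids score one. Phospho-AKT will not count as evidence, because bypass signalling can restore it.

At the earliest time the score approaches one, we will repeat the imaging with the BCL-XL inhibitor, both with and without lapatinib, and retest lapatinib tolerance. Untreated, continuously treated and freshly rinsed organoids will serve as comparators. Volumes will be reported against both the first frame and vehicle.

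Only killing with HER2 demonstrably active will be described as independent of HER2 inhibition. If tolerance and sensitivity disappear together, we will report the question as open.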